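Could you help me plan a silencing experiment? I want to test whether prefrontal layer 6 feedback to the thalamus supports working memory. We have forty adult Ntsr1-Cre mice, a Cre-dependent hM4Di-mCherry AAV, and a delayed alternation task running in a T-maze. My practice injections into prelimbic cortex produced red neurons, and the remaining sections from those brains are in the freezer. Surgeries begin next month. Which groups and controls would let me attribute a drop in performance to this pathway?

Start with the frozen sections, because behavioral controls cannot reveal that you silenced the wrong pathway. In prefrontal cortex, your line might target a small set of accumbens-projecting layer 5a neurons and miss layer 6, as seen with GN220. It might instead target mostly layer 6 corticothalamic neurons and some layer 5 cells, as seen with a line listed as GN209.

1. Identify your founder line, but check the anatomy regardless. Labs get different answers, and whether founder accounts for that is untested.
2. Amplify mCherry with an antibody and counterstain for calbindin, Ctip2, and FoxP2. Count cells in the FoxP2-rich layer 6 and in layer 5a, between the other two bands.
3. Image accumbens and mediodorsal thalamus. If cells are scarce, repeat the injection before trusting absent axons.
4. Proceed if layer 6 and thalamic labeling dominate. Otherwise, pilot FoxP2-Cre, remembering that its axons also reach the ventral tegmental area.
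5. Randomize mice to hM4Di or mCherry alone, and test each with ligand and vehicle in counterbalanced order. Deliver ligand locally in thalamus for a pathway-specific claim, and verify expression afterward.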